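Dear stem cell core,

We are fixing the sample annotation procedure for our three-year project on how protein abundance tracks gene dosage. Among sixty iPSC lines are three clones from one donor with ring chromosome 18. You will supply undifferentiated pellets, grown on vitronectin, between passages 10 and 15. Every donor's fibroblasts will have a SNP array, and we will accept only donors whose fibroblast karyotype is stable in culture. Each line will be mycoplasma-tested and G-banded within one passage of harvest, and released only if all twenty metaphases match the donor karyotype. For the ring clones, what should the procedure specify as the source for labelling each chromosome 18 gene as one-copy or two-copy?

We can usually borrow a donor's array for an iPSC line because an ordinary deletion keeps its boundaries through cell division. Any fibroblast we reprogram then carries the same missing genes as the bulk culture, as do its descendants. A ring makes that inheritance less dependable, since sister chromatid exchange can produce interlocked or double-sized rings that break and rejoin.

Our most obvious worry is losing the ring, perhaps with duplication of the normal homologue, which would restore two copies of the deleted genes. But those cells would show monosomy or two normal-looking chromosomes 18, and the release rule rejects both. Twenty matching metaphases exclude mosaicism above roughly 14% with 95% confidence, and banding within one passage leaves little time for a takeover. Vitronectin and the passage window give us no separate reason to change anything.

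What we could still release is a ring that looks right but has different contents. Banding resolves about five to ten megabases at best, and rings are awkward to read. A smaller loss or duplication could change many genes while all twenty cells still score as ring 18. Stable fibroblast karyotypes are reassuring, but they have the same resolution limit. The fibroblast array, meanwhile, averages over many cells, so it can miss a rare variant that founded a clone and cannot see anything acquired afterwards.

Would that matter to us? A gene wrongly labelled two-copy would distort the very dosage relationship we are measuring, and avoiding it costs only three more arrays.

We should specify each ring clone's own SNP array, using DNA from the same harvest as its protein pellet, as the source of its chromosome 18 labels. Genes with gained, mosaic or unresolved copy number should receive neither label. Hidden ring rearrangement is a risk, and these clones may well all match, but we can be confident that banding cannot establish that.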